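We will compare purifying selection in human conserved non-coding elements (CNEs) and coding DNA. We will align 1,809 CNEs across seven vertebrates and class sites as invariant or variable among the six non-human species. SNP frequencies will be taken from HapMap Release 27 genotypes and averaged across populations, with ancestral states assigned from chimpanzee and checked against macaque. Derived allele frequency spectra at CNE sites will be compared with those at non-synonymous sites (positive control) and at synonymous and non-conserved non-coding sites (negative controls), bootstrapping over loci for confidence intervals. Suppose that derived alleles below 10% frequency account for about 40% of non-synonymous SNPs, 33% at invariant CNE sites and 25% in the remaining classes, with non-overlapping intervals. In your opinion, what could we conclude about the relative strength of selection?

Purifying selection holds harmful derived alleles at low frequency, so an excess of rare alleles can indicate constraint. Comparing spectra assumes, however, that variants were discovered in the same way in every class, as happens when the same individuals are resequenced throughout.

HapMap lacks that property. It genotyped previously known SNPs, many discovered in a few chromosomes, which strongly favours common alleles. Non-synonymous SNPs also benefited from gene-focused discovery and were deliberately prioritised for genotyping, including rare ones. CNEs received no comparable effort, so their rare alleles are more likely to be missing. The bias needed is modest: a true rare fraction of 40% becomes 33% if rare variants are recovered, relative to common ones, about three quarters as well. Unequal ascertainment could readily do that. Bootstrapping only resamples the biased catalogue, and the positive control would look especially convincing because it receives the extra rare variants.

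Ancestral misassignment is a smaller concern. Checking chimpanzee against macaque should leave too few errors to explain gaps of seven or eight percentage points.

The comparison within non-coding DNA is more secure. Invariant and variable CNE sites are interspersed and share much the same discovery process and genomic surroundings, so 33% against 25% is hard to attribute to SNP selection.

The results would therefore support purifying selection at invariant CNE sites, but would not show that it is weaker than at non-synonymous sites. It could be equal or stronger, and the variable sites cannot be declared neutral from data so depleted of rare alleles. Ranking the classes requires uniform sequencing of the same individuals, such as 1000 Genomes whole-genome data, comparing both frequency spectra and the proportion of polymorphic sites, since the most harmful mutations seldom appear in a spectrum at all.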